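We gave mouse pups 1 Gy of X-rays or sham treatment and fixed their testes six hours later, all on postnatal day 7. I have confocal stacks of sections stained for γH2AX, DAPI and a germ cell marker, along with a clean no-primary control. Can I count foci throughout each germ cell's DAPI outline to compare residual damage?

Yes, count foci across the whole DAPI mask. Extra care arises with spermatids, whose acrosomes may cross-react with anti-γH2AX unnoticed by no-primary or sex-body controls. That possibility is unconfirmed and labs' findings differ, so in older testes you would check with an acrosome marker and mask only where signals overlap. Day 7 testes have no spermatids yet, and therefore no acrosomes, as a glance at your tubules should confirm. Calibrate one threshold on sham and irradiated tissue, apply it to every stack, and compare the groups using per-animal values.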